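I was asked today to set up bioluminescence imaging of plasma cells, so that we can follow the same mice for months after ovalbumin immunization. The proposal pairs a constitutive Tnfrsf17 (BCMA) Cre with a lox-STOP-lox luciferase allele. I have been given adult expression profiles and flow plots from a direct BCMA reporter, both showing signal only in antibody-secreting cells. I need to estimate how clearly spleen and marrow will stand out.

What will the camera actually see? Luciferase stays on in all the progeny of a recombined cell, so I need this gene's history. Those tidy flow plots only tell me about recent expression.

That means going through embryo transcriptomes one stage at a time: oocyte, zygote, two, four and eight cells, morula, blastocyst, then implantation and the days just after. I cannot let the blastocyst stand in for the rest. Tnfrsf17 comes on at four to early eight cells and has vanished by then.

Those few cells build the entire mouse, which fits the body-wide labeling that constitutive BCMA-Cre gives. So I should expect light from skin, muscle and viscera, swamping the plasma cells.

The evidence is narrow, resting on one line and one sensitive reporter, with the timing inferred from separate RNA data. Our luciferase allele might recombine less readily. I could check by imaging the first litter against Cre-negative siblings before breeding more.

I will propose luciferase expressed directly from the locus. Adult-induced CreERT2 is my second choice, and it would need validation with uninduced animals.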